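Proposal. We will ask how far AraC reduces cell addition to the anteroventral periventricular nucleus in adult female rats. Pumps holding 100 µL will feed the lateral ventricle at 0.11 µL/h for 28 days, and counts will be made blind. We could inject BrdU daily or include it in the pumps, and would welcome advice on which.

Review. The pumps won't run dry, since the infusion uses only about 74 µL.

More relevant is that delivery relies on spread from a fluid space into tissue. Cells lying deep can escape a compound that is removed as it travels. This is probably why ventricular BrdU and AraC appear to miss the medial amygdala, where systemic labeling and a separate test of suppression are needed.

Your nucleus, however, borders the third ventricle, and co-infusion works for periventricular hypothalamic nuclei. Put BrdU in the pumps, which gives continuous labeling without daily injections. Use 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid, at your planned rate and duration, and compare the counts as proposed.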